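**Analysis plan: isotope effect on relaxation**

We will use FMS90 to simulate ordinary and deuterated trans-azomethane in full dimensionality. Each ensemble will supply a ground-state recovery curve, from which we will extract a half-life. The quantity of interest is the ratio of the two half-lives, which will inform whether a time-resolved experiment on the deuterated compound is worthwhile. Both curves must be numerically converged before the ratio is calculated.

The usual first move would be to raise omax to admit more functions. We will not, because that loosens the redundancy test while tightening the required parent–child overlap. In a two-dimensional butatriene cation model, both 0.9 and 0.1 reject useful spawns and delay transfer. Extremes are uncharacterized in full dimensionality, but azomethane is insensitive near 0.6. We will therefore use omax = 0.6 and poptospawn ≤ 0.01 for both compounds, lower csthresh until each recovery curve stops changing, and calculate the ratio from those curves.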